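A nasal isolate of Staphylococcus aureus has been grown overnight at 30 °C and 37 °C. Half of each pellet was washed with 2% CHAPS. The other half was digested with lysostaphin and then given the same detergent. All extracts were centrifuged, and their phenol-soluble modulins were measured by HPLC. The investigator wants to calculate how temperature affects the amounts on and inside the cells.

Let S be surface peptide and I be internal peptide. The wash measures W = aS, while the lysate measures L = b(S + I), where a and b are recovered fractions. Thus L − W = bI + (b − a)S, which is generally not I and can be negative.

Expect L to fall below W, possibly because released proteins or lipids carry peptide into the discarded debris. Evidence is limited, so check the gap in your paired halves. Compare temperatures using the intact-cell washes, leave I undetermined, and never label L the total.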